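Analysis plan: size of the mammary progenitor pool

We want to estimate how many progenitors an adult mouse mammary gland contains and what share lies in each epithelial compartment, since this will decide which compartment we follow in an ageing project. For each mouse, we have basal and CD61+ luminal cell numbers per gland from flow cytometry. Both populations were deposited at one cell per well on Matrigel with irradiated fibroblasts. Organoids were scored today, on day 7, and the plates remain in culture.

Pool size is cell number multiplied by progenitor frequency, so any bias in frequency passes straight into the compartment shares. Organoid scores will not supply that frequency. Luminal clones are often too small to see, which could roughly halve the luminal estimate while barely affecting the basal one.

1. We will dissociate each well separately with dispase and then trypsin, including every well scored as empty.
2. Each harvest will enter an adherent colony assay with irradiated fibroblasts, serum, EGF and 10 µM Y-27632 at 5% oxygen. Only large clones will be diluted.
3. After 6–7 days, frequency, f, will be the proportion of assayed wells yielding epithelial colonies.
4. For a compartment of N cells, the pool will be N × f. Its share will be that product divided by the sum for both compartments.

Output per clone, calculated as colonies divided by the fraction plated, will be reported separately. Because culture may activate latent potential, these pools will describe cells able to yield colony-forming cells after culture. Estimating pre-existing activity will require colony assays of freshly sorted cells.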